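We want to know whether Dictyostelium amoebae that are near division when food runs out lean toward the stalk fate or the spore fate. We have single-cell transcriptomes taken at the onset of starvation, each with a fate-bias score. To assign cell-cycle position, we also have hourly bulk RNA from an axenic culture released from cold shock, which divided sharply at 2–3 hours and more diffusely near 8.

The fate association flips if the phase labels flip. Cells transcribe division genes before splitting, so samples around the first split already carry growth transcripts and can invert the labels. Earlier samples show little of the normal M/S program, probably because of the cold. That leaves the approach to the second division. Select genes peaking at 5–7 hours and significantly above hour 3, omit hours 0–2, and relate their score to fate bias. Support for these hours is slight, so first check the labels with a PCNA reporter.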